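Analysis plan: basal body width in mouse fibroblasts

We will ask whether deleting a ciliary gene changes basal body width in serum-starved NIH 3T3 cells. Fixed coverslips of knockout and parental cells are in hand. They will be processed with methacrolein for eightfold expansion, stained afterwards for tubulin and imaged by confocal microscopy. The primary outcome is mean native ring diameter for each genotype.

Anchoring time will be the most tightly controlled variable. Every coverslip will receive 0.1% (v/v) methacrolein at 37 °C for 8 minutes, within the narrow optimum of 7–10 minutes. Three 5-minute PBS washes will follow at once, before any gel solution is added. Starts will be staggered so that no coverslip waits.

Longer incubation keeps dense structures from swelling with the gel, probably through overfixation. Rings come out roughly 15% narrower after 20 minutes and a third narrower after three hours. Dividing by gel swelling would carry that error into our outcome, and unequal timing could mimic a genotype effect.

Before comparing genotypes, we will measure about 20 end-on parental basal bodies at a consistent axial position. Local expansion will be their mean diameter divided by an independently established native diameter for the same marker. We will convert to native units only if this agrees with the gel factor. Failing that, we will test 3, 7, 10 and 20 minutes, then adjust denaturation. This check is required because the window rests on sparse centriole evidence and may shift with our fixative.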